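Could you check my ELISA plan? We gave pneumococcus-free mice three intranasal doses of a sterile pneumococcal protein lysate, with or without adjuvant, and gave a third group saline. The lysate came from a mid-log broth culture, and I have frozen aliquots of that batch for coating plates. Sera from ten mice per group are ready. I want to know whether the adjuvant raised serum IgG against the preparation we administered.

Most people would coat with the saved broth lysate and compare titers, and here that is the right choice.

Broth lysate can mislead when antibodies come from live carriage. Pneumococci in the nose grow as aggregates and biofilms, with a different protein mixture from broth cells. A broth coating can then understate the response and hide group differences, so you would also coat with biofilm lysate from a good biofilm former. Your mice, however, received a sterile preparation from the very batch you will put on the plate. There is no mismatch in growth state, so go ahead as usual.

1. Thaw an aliquot, measure its protein by BCA, and check on a stained gel that it has not degraded.
2. Coat at 2 µg/mL in PBS overnight at 4°C. Keep any residual detergent low, because it interferes with protein binding to the plate.
3. Wash and block the wells. Add serial dilutions of each serum in duplicate, spanning 1:1,000 and extending far enough to reach background.
4. Spread all three groups across the plates. Include wells without serum and a shared positive pool on each plate, so that plate variation cannot pass for an adjuvant effect.
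5. Incubate, wash, and add enzyme-linked anti-mouse IgG. After another incubation and wash, develop every plate for the same time and read it.
6. Subtract the blanks and confirm that the saline group stays low. Calculate each mouse's titer using one cutoff chosen in advance.
7. Compare log titers between the two immunized groups, treating each mouse as one observation. Report the ratio of geometric mean titers with its confidence interval.

If the groups look alike, use that interval to judge how large an adjuvant effect you can exclude. You do not need a biofilm coating to interpret the result.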